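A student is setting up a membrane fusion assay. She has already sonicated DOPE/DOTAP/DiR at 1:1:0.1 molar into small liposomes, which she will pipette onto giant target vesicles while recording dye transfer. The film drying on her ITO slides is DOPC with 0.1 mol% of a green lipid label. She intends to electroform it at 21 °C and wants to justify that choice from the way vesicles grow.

Start by identifying what is in the film, because only those lipids have to swell. The temperature then follows from how a countable vesicle arises.

1. A giant vesicle grows when water enters a lipid stack and bilayers lift away under the AC field.
2. Lifting requires fluid chains, so the swelling temperature must exceed the chain-melting temperature.
3. It should also require separable layers, so the complete mixture must be lamellar at that temperature.

The last condition can fail for DOPE/DOTAP containing about 5 mol% aromatic dye. Connections between its bilayers can appear by room temperature, which is the likely reason that such films need swelling near 3 °C.

Here, that mixture arrives only after the giant vesicles exist. The film is lightly labeled DOPC, which melts near −20 °C and is lamellar at 21 °C. Both conditions hold, so cooling is unnecessary.

She should fill the chamber with sucrose, run her standard DOPC program at 21 °C, and transfer into osmotically matched glucose. Once the targets have settled, she can add the small liposomes.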